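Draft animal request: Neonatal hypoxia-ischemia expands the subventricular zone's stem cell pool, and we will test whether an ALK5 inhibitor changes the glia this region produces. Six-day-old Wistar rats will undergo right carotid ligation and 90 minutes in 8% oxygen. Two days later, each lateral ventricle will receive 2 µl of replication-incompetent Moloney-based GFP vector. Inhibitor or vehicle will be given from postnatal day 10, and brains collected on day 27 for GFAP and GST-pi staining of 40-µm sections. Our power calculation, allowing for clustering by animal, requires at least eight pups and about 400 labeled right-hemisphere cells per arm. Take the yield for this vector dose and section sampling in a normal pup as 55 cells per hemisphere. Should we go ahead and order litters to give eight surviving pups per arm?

Eight pups at 55 cells gives you 440 per arm, so you fall short if the average drops below 50, a loss of only about 9%. The 55 comes from normal pups, while every hemisphere you count will be injured, so I'd want to know whether it carries over.

The vector first enters the ventricular fluid, two days after the insult. Swelling can narrow or shift the right ventricle, and tissue loss can enlarge it, so the same 2 µl could be misplaced, diluted or carried away from the subventricular zone. The left injection can't be relied on to make that up. Next, a Moloney vector labels only cells that divide during its few hours of activity. Injury-driven proliferation could help you here, but an eventually larger stem cell pool doesn't establish that more accessible cells are dividing on day 8. Stem cells cycle relatively slowly, and the rapidly dividing progenitors that take up much of the label are more vulnerable to hypoxia-ischemia. Some vector could also go into proliferating microglia.

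The labeled cells then have 19 days before collection. They may expand into larger clones, but they may also die, silence GFP, leave for the olfactory bulb or settle in tissue that later cavitates and is lost in sectioning. Your normal yield already includes ordinary silencing and migration, but not any change caused by injury. The inhibitor starts after labeling, so it shouldn't affect infection, although it could alter later expansion. Pup deaths are already covered, since you are specifying survivors.

I can't tell you that the yield will fall, because these effects pull both ways. I am fairly confident, though, that a 9% margin is too thin for a number borrowed from uninjured brain, and you would discover any shortfall only after all the animals were used.

I wouldn't order the full set yet. Request a pilot litter with the same injury, injection and sampling, split between inhibitor and vehicle, and count right-hemisphere cells on day 27. Then size the main order to reach 400 cells using a conservative estimate from those counts, with eight survivors per arm as the minimum.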